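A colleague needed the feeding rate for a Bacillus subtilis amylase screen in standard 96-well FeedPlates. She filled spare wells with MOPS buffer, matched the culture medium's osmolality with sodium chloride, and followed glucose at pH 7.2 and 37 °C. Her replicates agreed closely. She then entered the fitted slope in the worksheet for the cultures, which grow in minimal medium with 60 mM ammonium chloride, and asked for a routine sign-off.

The 60 mM ammonium in the cultures is missing from her calibration. In standard plates, ammonium lowers the apparent glucose release rate by about half, with the effect levelling off above roughly 20 mM. Her slope is therefore probably about double the right value. Close replicates cannot reveal this bias, and matching osmolality does not remove it. Glucose may be reacting with ammonia in the matrix to form products the assay misses, though their identity and nutritional value are unestablished.

Before sign-off, she should repeat the time course in sterile minimal medium containing its full ammonium chloride. She needs three separate wells at each sampling time, with evaporation determined by weight. She should fit m = v × t + m0 to glucose mass against time, keeping m0 for the initial burst and omitting saturating values above about 13 mg. The new slope v belongs in the worksheet.

Switching to ammonium sulfate would not help. A high-release silicone that is nearly insensitive to ammonium exists, but it would need its own calibration.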